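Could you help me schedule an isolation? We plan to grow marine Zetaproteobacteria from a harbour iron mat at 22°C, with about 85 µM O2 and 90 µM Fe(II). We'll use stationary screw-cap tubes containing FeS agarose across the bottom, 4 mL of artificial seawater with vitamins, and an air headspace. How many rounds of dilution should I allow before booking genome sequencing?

That depends on whether each round favours your organism, and your tubes leave it free to fall. A microbe attached to its own mineral waste goes where the mineral goes, however suitable the water overhead may be. Freshwater Gallionellaceae enrich poorly over flat FeS, probably because they ride their oxides down to a nearly anoxic surface. Your organisms also make oxides and need oxygen, so I suspect the same, though I can't be sure in seawater. If so, you could spend months transferring mostly their companions.

Allow two weeks first to try tubes with an FeS-free landing area. Set 1–2 mL of plain 0.5% agarose medium, then set 0.5–0.8 mL of FeS agarose on one side at 45°, leaving a bare shelf. Add 4 mL of liquid matched to the harbour's major ions, and start with air above. In sterile tubes, measure O2 and Fe(II) at the shelf and at a flat plug. The shelf should come closer to your mat, and you can try changing plug size or liquid depth if it misses. Then provisionally allow an initial enrichment and three or four dilution series, at 14 days each, transferring from the shelf and checking purity before you book.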